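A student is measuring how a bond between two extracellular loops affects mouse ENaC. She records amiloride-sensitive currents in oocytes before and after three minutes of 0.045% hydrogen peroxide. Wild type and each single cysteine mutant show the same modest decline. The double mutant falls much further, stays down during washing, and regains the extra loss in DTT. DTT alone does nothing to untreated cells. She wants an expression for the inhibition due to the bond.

Write R for current after treatment divided by current before. Independent effects multiply, so without a bond the double mutant would give R_expected = R_single1 × R_single2 / R_wildtype.

When peroxide inhibits through an unpaired cysteine, a single mutant falls below wild type, normalizing to wild type exaggerates the bond's effect, and a brief copper pulse may give a cleaner estimate. Here both singles match wild type, so R_expected reduces to R_wildtype.

The usual normalization therefore holds. She should keep her peroxide recordings and report 1 − R_double / R_wildtype as the inhibition of whole-cell current.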